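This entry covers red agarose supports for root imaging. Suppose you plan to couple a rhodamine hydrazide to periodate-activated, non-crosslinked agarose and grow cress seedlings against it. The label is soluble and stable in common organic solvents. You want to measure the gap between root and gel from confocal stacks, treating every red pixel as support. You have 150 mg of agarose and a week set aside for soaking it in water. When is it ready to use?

A rushed measurement could count escaped dye as gel and make the gap look too narrow. Agarose labeled with aminooxy-FAM can keep unbound dye through weeks of occasional water changes. Whether your rhodamine lingers similarly is unknown, so treat it as a risk. The cleanup below works for aminooxy-FAM and aminooxy-CF633 on periodate-activated agarose and is the first choice for similar materials, but your product needs its own test.

1. Confirm that the label tolerates and dissolves in both DMSO and acetone, because the cleanup depends on this. If you already have a water-washed batch, try steps 6 to 8 first, since a pass makes solvents unnecessary.
2. Rinse the 150 mg with about 100 mL water, 150 mL acetone and 5 mL DMSO to carry off accessible dye.
3. Dissolve it in 20 mL DMSO for 90 minutes, then add acetone to recover the polymer as a precipitate.
4. Rinse with about 100 mL acetone and steep overnight in 200 mL acetone to continue the extraction.
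5. Rinse with 50 mL water followed by 100 mL acetone. Air-dry for two days, in darkness to protect the dye. Omit nothing, because it is not established which stage does most of the work.
6. Cast a 1.5% gel and cover it with seedling medium. Test the gel itself, because a faint wash can come from a solid that still holds much free dye.
7. Photobleach three 10 µm spots about 100 µm above the glass. Record each for 500 seconds, and one for up to two hours to catch slow movement.
8. Repeat with identical settings on a gel spiked with free rhodamine. Its recovery shows that you can detect mobile dye.
9. If your purified sample recovers, try a second cycle and test again. If it bleaches well and remains dark, the dye is immobile, so go ahead and plant.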